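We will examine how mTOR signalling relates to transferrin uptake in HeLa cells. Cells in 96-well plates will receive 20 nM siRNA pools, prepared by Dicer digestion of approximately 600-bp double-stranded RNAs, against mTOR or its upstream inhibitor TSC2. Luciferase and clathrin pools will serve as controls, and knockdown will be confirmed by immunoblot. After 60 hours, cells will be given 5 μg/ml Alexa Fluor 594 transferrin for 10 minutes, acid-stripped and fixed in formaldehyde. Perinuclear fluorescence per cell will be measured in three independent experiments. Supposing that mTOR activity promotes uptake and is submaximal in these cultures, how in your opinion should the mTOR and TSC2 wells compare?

Depleting mTOR should reduce signalling, while depleting TSC2 releases Rheb and raises mTORC1 activity. Because activity starts below its maximum, there is room for movement in both directions.

Off-target silencing would not cancel against luciferase, since each pool has different sequences. However, dicing spreads the 20 nM dose across many siRNAs, mostly well below nanomolar concentration. They share the intended target but have different incidental targets, so those effects are diluted. Mimicking or reversing both opposing responses would require an unlikely coincidence.

Cell size also differs from the control. Sixty hours of reduced mTOR activity should shrink cells, while TSC2 loss should enlarge them, by a rough 10–30% in volume. Fluorescence per cell will include that contribution. It reinforces the expected ordering, although a modest change could not be assigned to faster endocytosis per receptor without measuring size and surface receptor levels.

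The mTOR wells should therefore show less perinuclear transferrin than the luciferase controls, and the TSC2 wells should show more, with the clathrin wells probably lowest of all. The TSC2 increase may be the smaller change, depending on how much signalling headroom remains.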